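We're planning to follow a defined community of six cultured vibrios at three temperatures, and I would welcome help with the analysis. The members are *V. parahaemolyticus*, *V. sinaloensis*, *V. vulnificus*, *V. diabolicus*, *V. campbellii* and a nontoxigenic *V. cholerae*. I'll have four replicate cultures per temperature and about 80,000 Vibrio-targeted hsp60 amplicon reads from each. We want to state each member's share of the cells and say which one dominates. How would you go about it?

Make up mixtures of your six strains from counted cells, and give them exactly the extraction and PCR that your cultures will get. Include an even mixture and some uneven ones, all replicated. These will expose an error that 80,000 reads and four agreeing replicates cannot.

In cultured communities, this assay overrepresents *V. vulnificus* and *V. cholerae*. Expect a little more than double when each is about 10% of the cells, easing to roughly 1.3 times when each approaches a third. *V. parahaemolyticus* gains modestly, *V. campbellii* barely shifts, and *V. diabolicus* and *V. sinaloensis* fall severalfold short. A minority member could thus appear to dominate. Those sizes apply to Vib-hspF3-23/Vib-hspR401-422 at 30 cycles with one extraction kit, so yours may differ.

Once you have the reads, proceed as follows.

1. Build references from genomes, cut down to the amplified region and including both hsp60 copies wherever a species has two.
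2. Keep reads with at least 90% identity to a Vibrio reference, and pool the copies by species.
3. Set the known mixtures' read shares against their cell shares, and judge whether the differences would affect your conclusions.
4. If they would, try an efficiency correction. In the even mixture, each species' efficiency is its read share divided by one sixth. Divide every sample's read shares by the matching efficiencies, then rescale so that the six add up to one.
5. Apply the same calculation to the uneven mixtures. It presumes that relative efficiencies stay fixed, so you need to see it return the proportions you put in.

Please don't substitute halving the two inflated species. Their extra hsp60 copy might contribute, as might better primer binding or more DNA recovered per cell, but none is a proven cause. Changing to 16S won't rescue you either, because it underrepresents *V. cholerae*.

If your known mixtures support the conversion, report estimated cell shares and rank from those. Failing that, publish read shares and state that they may overestimate *V. vulnificus* and *V. cholerae*.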